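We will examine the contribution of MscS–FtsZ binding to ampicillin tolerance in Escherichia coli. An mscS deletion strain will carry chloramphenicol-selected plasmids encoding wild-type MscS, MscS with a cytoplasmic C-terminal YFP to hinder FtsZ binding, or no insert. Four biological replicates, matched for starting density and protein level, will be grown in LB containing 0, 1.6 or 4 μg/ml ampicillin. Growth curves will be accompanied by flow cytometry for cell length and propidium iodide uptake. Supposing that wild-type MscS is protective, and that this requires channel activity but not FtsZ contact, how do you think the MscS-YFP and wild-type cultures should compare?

MscS is a heptameric channel that opens in response to membrane tension. Its C-terminal region forms a cytoplasmic cage through which solutes reach the pore, so a YFP placed there can obstruct a protein partner while lying well away from the membrane gate.

The point to weigh is whether the tag also disables the channel, since that would remove protection for a reason unrelated to FtsZ. Disrupting the cage can impair function, but this construct leaves it intact, and MscS generally tolerates C-terminal fluorescent fusions. Protein levels are matched, and all three strains share the chloramphenicol selection. Substantial loss of channel-mediated protection is therefore unlikely.

Under your supposition, MscS-YFP and wild-type cultures should behave much alike. Without ampicillin, both should grow normally. At 1.6 and 4 μg/ml, wherever the empty-vector strain is measurably stressed, both should grow better than it does, with similar cell lengths to each other and similarly reduced propidium iodide uptake after routine compensation for YFP. Hindering FtsZ contact should cost the tagged strain little or no protection.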